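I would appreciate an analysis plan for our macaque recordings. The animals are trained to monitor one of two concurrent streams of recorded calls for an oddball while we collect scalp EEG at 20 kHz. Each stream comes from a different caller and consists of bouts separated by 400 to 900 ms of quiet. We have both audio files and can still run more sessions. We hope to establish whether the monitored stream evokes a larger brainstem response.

The quiet intervals between bouts are long enough to evoke cortical offset and onset responses. In humans listening to speech, such responses depend on attention, and deconvolution smears them into a slow shift across zero lag. Identical brainstem peaks can therefore appear different. Evidence is thin even in humans, so check for this directly in your animals.

1. Present each call sequence once monitored and once ignored, counterbalancing order. Swapping callers is insufficient because different sequences may evoke different amplitudes.
2. Average unmasked 1–20 Hz EEG around gap starts, sorted by length and condition. Examine the offset and the return of sound to determine which gaps evoke responses.
3. Separately, apply a causal first-order 30–2000 Hz Butterworth filter to the continuous EEG, then epoch and correct clock drift. Filtering alone may leave the shift.
4. Most importantly, locate the qualifying gaps in each audio file and zero the EEG whenever either stream has one, even if the other caller is audible. Keep all samples in place and use this signal for both streams. Track the fraction zeroed, since frequent gaps could appreciably shrink your responses.
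5. Using an auditory nerve model suitable for macaques, sum firing rates over characteristic frequencies and resample to 20 kHz.
6. Calculate each condition's response as `IFFT[Σ b·conj(X)·Y / mean(|X|²)]`, with the sum and mean over trials. X and Y are the regressor and masked EEG spectra, and the weights b are inverse EEG variances scaled to total one. Delay the result by the model's latency.
7. View long negative lags before and after masking. If slow separation persists, extending the mask over the onset response is reasonable but untested.

Once baselines agree, compare peaks at latencies established from your animals' click responses. Confirm attention through behavior and cortical responses, and evaluate a null with a Bayes factor.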